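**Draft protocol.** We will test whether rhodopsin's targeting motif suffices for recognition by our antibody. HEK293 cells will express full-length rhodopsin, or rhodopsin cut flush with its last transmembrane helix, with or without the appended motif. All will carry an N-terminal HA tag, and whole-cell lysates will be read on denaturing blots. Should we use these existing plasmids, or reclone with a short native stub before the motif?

**Comments.** Uneven expression might seem troublesome, but the shared tag lets you match loading.

A deletion can remove more functions than intended, so that the wrong one is blamed. Knocking out bacterial production of the iron scavenger pyoverdine can also eliminate a separate antimicrobial activity, for which pyoverdine then gets credit. Your cut likewise removes a lysine that probably anchors the helix, and the protein may stay in the endoplasmic reticulum despite its motif. A trafficking experiment would need that lysine restored, with and without the motif. But your lysate includes retained protein, so location cannot change the answer. Use the existing plasmids.

1. Lyse the three cultures and an untransfected control.
2. Load equal HA signal on duplicate blots, and probe for HA and with your antibody.
3. Call the motif sufficient if appending it restores recognition of the truncation.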